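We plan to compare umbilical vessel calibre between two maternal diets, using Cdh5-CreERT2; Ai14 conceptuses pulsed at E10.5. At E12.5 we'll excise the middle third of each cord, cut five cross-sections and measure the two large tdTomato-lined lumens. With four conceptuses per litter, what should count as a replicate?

Before averaging, consider whether everything selected by a single label is the same kind of object. In sex-reversing mouse gonads it isn't, because supporting-like cells meet the staining rule for ovarian granulosa cells. Likewise, in the placental labyrinth your pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, though not MCT4-positive layer II, so maternal spaces can pass for fetal vessels.

That confusion requires trophoblast-lined channels, and an excised mid-cord has none. Your two lumens are the umbilical artery and vein, so measure them as planned.

Keeping the two vessels separate, average sections within each conceptus, then conceptuses within each litter. Diet is assigned to the dam, so each litter is one replicate.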